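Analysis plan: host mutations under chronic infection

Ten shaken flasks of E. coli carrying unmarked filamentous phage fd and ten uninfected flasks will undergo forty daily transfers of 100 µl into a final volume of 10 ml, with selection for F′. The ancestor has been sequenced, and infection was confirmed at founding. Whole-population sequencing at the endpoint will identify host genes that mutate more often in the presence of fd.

Add 100 µl of 1:100 diluted uninfected ancestor, freshly grown from frozen stock, to every flask at each transfer, giving about 1% of the inoculum at matched densities. Otherwise fd may disappear from most flasks despite F′ selection, and their mutations would partly reflect phage-free evolution. Because this fraction is borrowed from M13, verify retention by spotting filtrates on ancestral lawns every five transfers through the endpoint, with PCR on negatives. Interpret each flask's mutations against that infection history. Rapid growth will not count as evidence of infection, since it can persist without phage.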